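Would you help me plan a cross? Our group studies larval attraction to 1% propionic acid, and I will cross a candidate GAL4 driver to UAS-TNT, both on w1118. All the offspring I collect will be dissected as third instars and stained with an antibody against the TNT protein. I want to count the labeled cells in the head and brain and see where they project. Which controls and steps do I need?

Most people would start with a standard immunostain and the usual negative controls, and that is right here. These stocks need extra care when odor preference is the readout, because backcrossed controls can be weakly attracted at 1% propionic acid. Behavioral work therefore needs a dose that attracts the controls, and comparisons with both driverless active TNT and driver with inactive TNT. Your larvae are all going to dissection, and weaker attraction does not alter which cells are labeled.

1. Cross the driver to UAS-TNT. Also cross each parent to w1118, and raise all three sets of offspring together. The driver alone reveals nonspecific antibody binding, and UAS-TNT alone reveals any signal that does not depend on the driver.

2. Dissect about ten third instars per group in cold phosphate-buffered saline, keeping the head sensory organs and brain.

3. Fix in 4% paraformaldehyde for about 20 to 30 minutes at room temperature. Wash three times in saline containing 0.3% Triton X-100.

4. Block for an hour in wash buffer containing 5% normal serum from the secondary antibody's host species.

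5. Incubate overnight at 4 °C with the primary antibody at its recommended dilution, together with a neuropil marker raised in a different species. Omit the primaries from a few extra samples to check the secondaries and autofluorescence.

6. Wash thoroughly, add fluorescent secondaries, and incubate overnight at 4 °C in the dark. Wash again and mount in antifade medium.

7. Collect confocal stacks with identical settings for every group.

8. Count cell bodies on each side of each animal, and trace their projections against the neuropil marker.

Go ahead with those staining controls, and report as targeted the cells that are consistently labeled in the full cross and unlabeled in the controls.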